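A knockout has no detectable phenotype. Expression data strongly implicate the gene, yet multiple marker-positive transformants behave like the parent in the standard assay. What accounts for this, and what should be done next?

First establish that the gene is really gone, because a marker only shows that the cassette is present. Run PCR across both junctions and within the deleted region, then RT-qPCR, with the parent as a control. The explanations, in the order I would pursue them, are these.

- An intact copy remains. A wild-type band without correct junctions suggests insertion elsewhere, so screen more transformants. Correct junctions plus a wild-type band suggest a duplication, another allele, a single crossover or a mixed culture. Purify, measure copy number and target what remains. In a bacterial tandem duplication, every transformant may have missed the copy that matters, so map which was hit before calling the copies redundant.
- The disrupted gene still works. Insertions and small deletions can leave a functional product, so remove the whole coding region if transcript persists.
- Another gene compensates. If the null is clean, look for expressed paralogues and make a combined knockout.
- The assay misses the effect. Use the conditions that induce the gene, and try a time course, dose response or competition against the parent.
- The gene responds to the process without driving it. This is common with candidates chosen from expression data.

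If a verified null still looks normal under relevant conditions, overexpress the gene, which can reveal activity hidden by redundancy. If that and the combined knockout are also negative, move on to its regulator or to co-expressed candidates.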